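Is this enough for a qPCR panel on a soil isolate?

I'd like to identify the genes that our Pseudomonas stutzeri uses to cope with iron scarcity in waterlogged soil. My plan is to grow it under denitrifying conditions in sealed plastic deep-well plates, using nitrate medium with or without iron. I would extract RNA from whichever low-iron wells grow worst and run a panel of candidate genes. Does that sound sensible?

Choosing the wells that grow worst is what stands out, because it treats stunted growth as proof of a starvation response. In the related P. aeruginosa, at least one strain hardly grows anaerobically on nitrate without added iron, yet barely raises the starvation RNA PrrF. Given complete medium plus calprotectin, which binds Fe(II), it grows better and raises PrrF around 30-fold or more. Other groups' results are mixed, so treat this as a reason to test your isolate.

Swap the plates for stoppered, acid-washed glass vials purged for 2 h with 5% CO2 in N2, as P. aeruginosa in plastic grows much as it does in air. From one preculture, set up triplicates with iron, without iron, and with iron plus 10 µM human calprotectin heterodimer, all containing 1 mM calcium. Measure your isolate's PrrF homologue, trying 8 h first. Check that nirS in the untreated replete vials exceeds an aerobic sample.

If omission gives strong induction, run the panel that way. If only calprotectin does, use it, and add a rescue arm with an iron source your isolate can use to separate iron from the other metals it binds.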